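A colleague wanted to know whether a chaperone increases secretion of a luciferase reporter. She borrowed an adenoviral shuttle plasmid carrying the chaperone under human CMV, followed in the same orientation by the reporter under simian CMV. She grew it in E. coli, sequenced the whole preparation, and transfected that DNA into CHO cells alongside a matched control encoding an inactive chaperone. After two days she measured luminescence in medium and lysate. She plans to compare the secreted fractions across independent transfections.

Her plan is sound. This promoter arrangement causes trouble when it is carried in an adenoviral genome that is being amplified. Human and simian CMV can then recombine, although they are only about 61% identical, and the gene between them can be largely lost within a few passages. Such a vector calls for an unrelated second promoter, such as EF1α.

She never grew a virus, however. Her DNA went from bacteria straight into the assay cells, and even duplicate CMV promoters can propagate stably in a plasmid. The preparation she sequenced is also the very material the cells received, so her sequence check answers the question of what was delivered. She has no reason to change promoters or adjust the chaperone dose.

She should subtract background, scale each reading to the total sample volume, and calculate the secreted fraction as medium signal divided by the sum of medium and lysate signals. She can then pair active and inactive constructs within each experiment and report the mean difference with its confidence interval.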